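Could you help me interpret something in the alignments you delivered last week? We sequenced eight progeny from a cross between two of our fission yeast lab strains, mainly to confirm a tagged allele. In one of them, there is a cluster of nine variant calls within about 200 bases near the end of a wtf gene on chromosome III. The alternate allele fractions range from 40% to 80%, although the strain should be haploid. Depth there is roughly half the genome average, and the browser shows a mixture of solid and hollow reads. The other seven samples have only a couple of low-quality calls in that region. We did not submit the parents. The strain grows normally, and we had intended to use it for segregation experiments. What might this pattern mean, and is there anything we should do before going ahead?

The mixed calls most likely reflect reads being misplaced among similar wtf genes. In IGV, hollow reads normally have zero mapping quality, meaning that they fit equally well elsewhere. However, because only one strain shows this cluster, there may be a real change underneath. Gene conversion from another wtf could send reads to the donor locus, explaining both the low depth and the mixed fractions. It could be new or inherited from one parent. A tract copied from a driver, particularly into the last exon of an antidote-only gene, can create a suppressor that weakens or hides drive.

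I would hold this strain until you have checked the following:

1. Filter to mapping quality 20 or above and compare normalised depth across all eight samples. A shared dip suggests ordinary mapping trouble, whereas one unique to this strain suggests a sequence change.
2. Check whether the nine variants match another wtf gene, especially a driver, and whether depth rises there, as expected after conversion.
3. Amplify the locus from this strain, a sibling and both parents using primers in unique flanking sequence, outside nearby LTRs, and Sanger sequence the whole gene. This is the deciding test. If unique primers are difficult, use long reads.

If the sequence matches both parents and the reference, go ahead. A real change could alter poison or antidote specificity and skew chromosome III segregation despite normal growth. Sequence alone cannot establish that, so you would need to compare crosses with and without the allele. The simplest way forward is then a correctly tagged sibling, checked with the same PCR and sequencing.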